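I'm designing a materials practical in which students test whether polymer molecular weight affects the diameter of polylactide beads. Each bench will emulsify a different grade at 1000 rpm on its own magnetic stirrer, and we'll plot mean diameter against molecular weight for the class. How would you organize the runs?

Have each bench make every grade. Equal rpm settings on different stirrers can leave PEG-PLGA bead diameters about a third apart on average, and a shift like that would pass for a molecular weight effect on your plot. It remains unexplained, rests on a single pair of models, and isn't confirmed for polylactide. Before merging benches' data, you would need three batches of one reference grade per stirrer, with means agreeing well within the effect you're seeking. For a practical, compare grades within each bench, keeping its stirrer, bar, beaker and needle unchanged.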